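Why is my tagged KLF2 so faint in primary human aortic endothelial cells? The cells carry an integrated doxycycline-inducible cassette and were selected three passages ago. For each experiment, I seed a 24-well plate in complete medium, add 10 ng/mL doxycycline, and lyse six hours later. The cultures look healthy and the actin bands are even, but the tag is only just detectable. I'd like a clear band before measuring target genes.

Start with a doxycycline dose and time course, because your induction is both mild and short. Try 0, 10, 100, 500 and 1,000 ng/mL, and collect lysates at 6, 24 and 48 hours. Run a known positive lysate alongside them to check the tag antibody.

Faint expression in primary endothelial cells has another likely cause when plasmid has just been lipofected. Cytosolic DNA can then activate cGAS–STING and TBK1/IKKε, and a day of MRT67307 improves the yield. Your cassette has been in the genome for several passages, and induction introduces no DNA. That trigger is absent, so the inhibitor would only add an unnecessary disturbance to your target-gene measurements.

Choose the lowest dose and shortest induction that give a clear band. Include uninduced cells, plus cells without the cassette given the same doxycycline. If expression stays weak, stain for the tag to see whether only a minority of cells respond, confirm that the transactivator is expressed, and try an earlier passage in case the cassette has become silenced.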